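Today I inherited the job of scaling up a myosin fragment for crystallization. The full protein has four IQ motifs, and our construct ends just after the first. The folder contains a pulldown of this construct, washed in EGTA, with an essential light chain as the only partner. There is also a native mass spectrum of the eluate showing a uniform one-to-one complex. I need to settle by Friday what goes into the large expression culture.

Could the washes have hidden calmodulin from me? That happens on necks with several sites, where one tight chain stays bound and its weaker neighbors wash away. But this fragment has only one site, and the spectrum shows it filled after washing. There is no empty position to explain, so I have no reason to add calcium pulldowns or add-back titrations. I will coexpress the fragment with the essential chain, purify the complex normally and set up trays. My assignment covers this construct only and says nothing about the other three motifs.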